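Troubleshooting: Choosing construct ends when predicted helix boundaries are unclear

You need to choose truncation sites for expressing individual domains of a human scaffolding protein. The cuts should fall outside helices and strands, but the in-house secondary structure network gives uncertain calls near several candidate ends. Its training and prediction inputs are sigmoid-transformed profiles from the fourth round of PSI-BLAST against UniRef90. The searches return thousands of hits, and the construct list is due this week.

Cutting at the first residue labeled coil could remove the end of a real helix. Searching deeper is unlikely to settle the matter. Late profiles mix in remote relatives whose local structure may differ, and prediction accuracy tends to fall as rounds accumulate.

Try replacing the input before choosing cuts. Rerun the full-length sequences, including the training chains, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, exporting through `-out_ascii_pssm`. Continue to allow thousands of hits. Combine the round 1 log-odds, the round 2 log-odds and the one-hot encoding for every residue. Using both early rounds is the main repair and may be worth around two percentage points overall. Dropping the sigmoid preserves contrast among strong scores, but offers a smaller, less certain benefit.

Retrain the network, since its existing weights expect different features. Evidence from different labs is inconsistent, so confirm the improvement on validation proteins of known structure, using multiple seeds. Then predict the target again and cut within confident coil regions. Where a boundary remains ambiguous, order constructs with several different ends.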